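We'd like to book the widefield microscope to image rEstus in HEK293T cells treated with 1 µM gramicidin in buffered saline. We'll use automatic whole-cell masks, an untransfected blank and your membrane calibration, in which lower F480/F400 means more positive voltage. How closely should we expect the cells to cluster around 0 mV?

Your masks assign a whole area's signal to one structure within it. Such accounting runs high whenever something else adds to the tally. In hydroponics, counting all manganese lost from solution as plant uptake overstates uptake, since some goes elsewhere, possibly into precipitates.

Here the overcounted quantity is membrane F400. Voltage-insensitive sensor in internal compartments, probably acidic ones, can glow at 400 nm while hiding at 480 nm. Expect a positive shift and outliers that could be mistaken for uneven responses to gramicidin.

Your blank contains no sensor, so it won't help. Please replace the masks with narrow rims located at 480 nm, avoid internal 400 nm spots, and read both channels from identical pixels, matching our calibration's selection. Cells should then cluster near zero, mostly within roughly 10 mV. Inspect any strongly positive stragglers at 400 nm.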